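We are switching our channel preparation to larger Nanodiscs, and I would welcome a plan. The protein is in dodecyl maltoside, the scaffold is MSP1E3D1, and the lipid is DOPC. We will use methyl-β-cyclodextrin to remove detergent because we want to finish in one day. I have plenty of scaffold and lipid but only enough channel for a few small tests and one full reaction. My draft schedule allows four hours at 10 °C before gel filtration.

Settle the assembly temperature before using any channel. With cyclodextrin, DOPC can form sparse, uneven discs in the cold despite being fluid, apparently because lipid exchange lags behind detergent capture. Expect minutes near 30 °C to serve better than hours at 10 °C. That guidance comes from empty MSP1D1 discs made from C12E8, so check it with your reagents.

1. Prepare 100 µl mixtures without channel, using a lipid ratio suited to your larger scaffold.
2. Prewarm or precool them for 5 minutes at 10, 20 or 30 °C.
3. Mix in cyclodextrin in one portion. Start equimolar to total detergent, although your detergent may need a different ratio.
4. Incubate separate tubes for 10, 15 and 60 minutes at each temperature.
5. Spin at 100,000 × g for 20 minutes at 4 °C, and compare peak height and width at 280 nm on a cold, detergent-free column.

Next, try the best short incubation on an aliquot of channel and assay its function. If it suffers, choose the lowest temperature that still gives a sharp peak and preserves function.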